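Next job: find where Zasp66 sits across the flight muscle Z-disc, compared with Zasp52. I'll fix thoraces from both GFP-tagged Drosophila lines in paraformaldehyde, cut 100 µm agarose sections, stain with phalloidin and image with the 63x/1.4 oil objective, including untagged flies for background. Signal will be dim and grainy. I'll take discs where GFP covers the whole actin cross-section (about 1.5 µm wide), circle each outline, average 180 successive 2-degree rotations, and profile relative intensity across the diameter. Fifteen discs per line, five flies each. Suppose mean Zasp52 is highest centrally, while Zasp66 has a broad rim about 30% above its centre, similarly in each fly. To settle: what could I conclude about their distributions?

Let's ask first what the rotation does to a grainy image. It turns every bright pixel into a ring, and the centre stays noisiest because so few pixels contribute there. A single disc could therefore give us a convincing false peak or rim. But random noise has no preferred sign or radius across discs. To explain our result, it would have to produce a broad 30% excess in the same place in five flies of one line and a central peak in the other. That is very unlikely. The rotations add no independent observations, but the agreement between flies does.

Now, what differs between the lines besides the protein's position? Brightness may differ, so background need not cancel when we normalise. A uniform background would flatten a profile, however, without turning a peak into a rim. Structured background would have to be a substantial fraction of the GFP signal, and our untagged flies would show it. We are also imaging GFP directly, so poor antibody penetration into the dense disc cannot create a hollow centre.

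Then we have the optics and outlining. Lateral resolution is roughly 0.25 µm across a 1.5 µm disc, enough to separate centre from periphery. Blur dims the edge and fills a central dip, so it could contribute to the Zasp52 falloff but would tend to understate the Zasp66 rim. Requiring full GFP coverage limits partly sectioned discs, and small centring errors mostly smear the profile.

We can conclude that the tagged proteins have different average radial distributions in these discs. Zasp52 is weighted towards the centre, while Zasp66 is present throughout but enriched peripherally, by about 30% in measured intensity. We should describe that as peripheral enrichment, since rotational averaging cannot distinguish a continuous ring from peripheral patches, and the normalised profiles do not compare the two proteins' absolute amounts.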